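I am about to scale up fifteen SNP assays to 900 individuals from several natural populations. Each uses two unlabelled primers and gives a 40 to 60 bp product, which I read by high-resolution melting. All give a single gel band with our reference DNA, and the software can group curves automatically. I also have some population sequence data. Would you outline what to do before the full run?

Most people would check the primers' 3' ends and then trust the automatic groups. That misses variants under the 5' ends, which allow extension and a clean band but can weaken annealing to one chromosome. Its allele falls behind, fewer heteroduplexes form, and the software may put a heterozygote with the homozygotes of the better-amplified allele.

Begin by aligning your population data. Choose primers whose entire binding sites are free of known variation, and hold some backup markers.

Next, run each assay on around two dozen individuals chosen for diversity. Look at the normalised curves and their derivatives yourself. A sound assay has a single heterozygote shape and one or two homozygote curves, generally separated by 0.6 to 2 °C. The homozygotes of A/T and G/C SNPs may be inseparable.

Above all, flag any assay with more than one heterozygote shape, especially a shape close to a homozygote. Repeat the samples concerned in case they were badly loaded, and assign no genotype if they stay abnormal.

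For each flagged assay, place new primers outside the original pair and sequence about 500 bp with the SNP in the middle. Include an abnormal heterozygote, a standard heterozygote and a homozygote, and compare both binding sites with your oligos. The short product is useless for this, as its ends come from the oligos themselves.

Where a site varies, switch to a backup. An indispensable SNP can be sequenced directly or given a repositioned primer and validated afresh.

Finally, confirm the assays you keep with replicates and sequences from each cluster. Cover the homozygous clusters, since complete allele dropout produces a convincing homozygote. Do this again whenever you add a population.

Support for the 5' effect is modest, and its strength probably depends on primer length, mismatch type and annealing temperature. Your sequence checks will reveal whether it affects your calls.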